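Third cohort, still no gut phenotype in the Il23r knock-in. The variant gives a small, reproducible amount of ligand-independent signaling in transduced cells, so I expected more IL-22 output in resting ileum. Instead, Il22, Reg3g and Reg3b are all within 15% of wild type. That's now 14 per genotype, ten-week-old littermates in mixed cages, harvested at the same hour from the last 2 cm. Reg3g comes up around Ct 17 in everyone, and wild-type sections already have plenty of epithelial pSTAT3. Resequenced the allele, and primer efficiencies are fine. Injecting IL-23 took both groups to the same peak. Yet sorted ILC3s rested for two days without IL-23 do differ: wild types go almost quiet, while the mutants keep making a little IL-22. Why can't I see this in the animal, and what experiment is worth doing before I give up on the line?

Endogenous IL-23 is probably masking your variant. Abundant Reg3g and epithelial pSTAT3 suggest that your resting ileum is already well stimulated, and your ILC3s show that the difference emerges once ligand is withdrawn. The likeliest driver is segmented filamentous bacteria (SFB), which colonize the terminal ileum and would be shared in mixed cages. Check by qPCR on feces or leftover ileum.

The experiment worth doing is IL-23 blockade. Give both genotypes anti-p19 or isotype, starting around 200 µg intraperitoneally twice weekly for two weeks, with six to eight mice per group. Measure Il22, Reg3g, Reg3b and pSTAT3, and test for a genotype by treatment interaction. I'd expect wild types to fall while mutants retain some output. Collect jejunum and colon too, where background stimulation may be lower.

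If wild types don't fall, either blockade was incomplete or other inputs, such as IL-1β, are sustaining IL-22. Try vancomycin at 0.5 g/l in drinking water for two weeks to reduce the microbial drive. Crossing onto an Il23a knockout is slower, but is the cleanest test of ligand independence.

If both genotypes fall to the same floor, and freshly sorted ILC3s also match, the effect is probably too small to matter in resting gut, and I'd stop pursuing that phenotype.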